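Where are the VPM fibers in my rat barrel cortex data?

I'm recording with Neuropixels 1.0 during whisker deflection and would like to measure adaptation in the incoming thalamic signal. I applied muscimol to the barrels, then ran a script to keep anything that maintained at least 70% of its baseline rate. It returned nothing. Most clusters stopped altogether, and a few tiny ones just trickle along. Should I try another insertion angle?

Filtering for a preserved rate is the standard move, but it assumes the drug leaves afferents alone. Their firing can drop by roughly 80%, which your script would reject. Angle can affect yield, but look at those tricklers first.

Restore anything discarded just for being small, multipeaked or tagged multiunit. Wherever the surrounding cells really shut down, compute post/pre rate for each cluster whose shape held steady. Candidates stand out from their neighbors, perhaps 0.2 versus 0.02, though neither number is a threshold.

Then build offset-corrected, all-channel raw averages from up to 50,000 spikes and zoom to about 5 µV. The signature is a quick spike trailed by a slow peak, longer than 1 ms and wider than 10 channels. Narrowness alone could just mean an interneuron. Require both the slow peak and leftover firing before writing "putative axon", and leave mismatches unlabeled.

These expectations come from mouse visual cortex, and reports elsewhere are mixed. In your next rat, follow muscimol with tetrodotoxin in VPM and see whether the trickle stops.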